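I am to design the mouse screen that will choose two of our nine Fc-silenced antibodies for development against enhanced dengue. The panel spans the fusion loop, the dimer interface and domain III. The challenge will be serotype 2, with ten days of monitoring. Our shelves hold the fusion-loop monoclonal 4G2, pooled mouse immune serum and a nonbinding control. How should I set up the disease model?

Whatever I use to bring on the disease will also be what the treatments have to beat. That makes it part of the selection rule. If I pick an adversary for convenience, I may end up rewarding skills that matter only against that adversary.

The candidates probably succeed in part by crowding enhancing antibodies off the virion. With 4G2, the contest would be over one site. With the mouse pool, it would be over whichever sites mice favor. Patients bring another mixture, and either shelf reagent could make a useful antibody look worthless. Failure against mouse serum is compatible with protection against human serum. There isn't much evidence yet, but I'd never retest something I had thrown out.

So human serum will decide. I'll request convalescent samples from three donors, each with a primary infection by serotype 1, 3 or 4, and keep them separate. I'll find each one's enhancement peak on K562 cells and titrate candidates against it, twofold from 2,000 ng/mL. With my mixed epitopes, that should tell me more than neutralization or avidity. Relative infection under about 0.5 at 1,000 ng/mL will count as encouragement only.

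After piloting each serum's dose in mice, I'll run all nine with nonbinding, known protective and nonimmune-serum controls, and choose two from those that protect across donors.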